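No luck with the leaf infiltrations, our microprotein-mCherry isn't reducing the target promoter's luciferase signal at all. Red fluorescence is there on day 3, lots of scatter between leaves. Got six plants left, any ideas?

The mCherry is my first suspect. It is much bigger than the microprotein and can block binding, and red signal can come from cleaved mCherry. Use an untagged version, even if the plants must wait. A very short protein may not tolerate even a small tag, so another tagged negative would settle little. Also check that the promoter is well above background: many microproteins inhibit a transcription factor, so you may need to co-express that factor to have anything to repress.

The scatter could also hide a real effect, so compare within leaves. Give each leaf four patches: reporter alone, reporter plus factor, and that pair with either untagged microprotein or the fusion. Include constitutive Renilla, ideally on the reporter plasmid. Try final OD600 values of 0.1 each for reporter, factor and p19, and 0.5 for microprotein, balancing totals with an empty-vector strain.

Use three plants first, two young expanded leaves each, rotating patch positions. At 48 to 72 hours, pool three discs per patch and express firefly/Renilla relative to that leaf's reporter-plus-factor patch.

If only the untagged version represses, the tag was the problem. If the factor doesn't activate, fix that first. If it activates but neither version represses, spend the last three plants on fivefold less factor, since an excess can swamp inhibition. Sow more now, so you can test binding directly if that fails too.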